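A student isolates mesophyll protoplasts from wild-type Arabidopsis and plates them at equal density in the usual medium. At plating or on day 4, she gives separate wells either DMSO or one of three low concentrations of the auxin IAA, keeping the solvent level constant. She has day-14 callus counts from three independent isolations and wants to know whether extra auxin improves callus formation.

**1. When can a vehicle control mislead in a callus assay?**

It can mislead when an inducible transgene leaks enough to promote callus without inducer. Such a line needs comparison with identically treated wild type at every dose, including zero.

**2. Could that happen here?**

No. These cells are wild type, and the extra auxin comes from a pipette, so the DMSO wells receive none of it.

**3. How should she analyze the counts?**

She should compare each IAA dose with its same-day vehicle control, blocking by isolation and correcting for multiple tests.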